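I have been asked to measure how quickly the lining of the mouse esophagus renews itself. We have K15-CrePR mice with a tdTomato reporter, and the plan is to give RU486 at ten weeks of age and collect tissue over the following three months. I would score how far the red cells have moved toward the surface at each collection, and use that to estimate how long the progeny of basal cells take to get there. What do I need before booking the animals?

A cell turns red because it recombined the reporter or because an ancestor did. A red cell near the surface therefore tells me about transit only if I know where the label began.

The driver's name can't settle that. In adult mouse paw sweat glands, K15-CrePR marks myoepithelial cells as well as luminal ones, even after two days of RU486. Labs differ in what they find there, and the esophagus is another tissue, so I need my own starting map. Any direct labeling of upper layers would make renewal look too fast.

I'll give a pilot group our intended dose and house vehicle controls separately. As soon as tdTomato is visible, before many cells can move, I'll stain for p63 and the differentiation marker K13 and count red cells by layer. I want good basal labeling, with almost none higher up or in controls.

Extra layers with clean controls would mean adjusting the dose and retesting, while red controls would mean testing another reporter or driver. I'll book the pilot now and the three-month cohort once it passes.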